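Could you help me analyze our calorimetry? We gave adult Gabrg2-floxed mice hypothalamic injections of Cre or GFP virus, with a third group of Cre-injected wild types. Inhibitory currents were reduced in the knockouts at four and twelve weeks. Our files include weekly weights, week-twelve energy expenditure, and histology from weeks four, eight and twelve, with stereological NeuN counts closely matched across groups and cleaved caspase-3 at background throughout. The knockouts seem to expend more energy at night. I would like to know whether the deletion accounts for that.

You can proceed with the ordinary group comparison. The concern with adult γ2 deletion arises when prolonged disinhibition kills the targeted neurons, which can happen by weeks eight to twelve despite convincing early recordings. Late physiology may then be that of a lesion. Your neuron counts are independent of the viral reporter and remain matched through the calorimetry endpoint, with no rise in caspase staining along the way. That explanation does not fit your animals.

Here is the plan.

1. Confirm injection placement blind to the metabolic results, and discard the chamber acclimation period.
2. Calculate mean light-phase and dark-phase expenditure for each mouse.
3. Fit a mixed model with group, phase and their interaction, body mass as a covariate, and a random intercept for mouse. Avoid simply dividing expenditure by weight.
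4. Compare knockouts with both control groups, reporting nighttime differences and confidence intervals.

If the difference holds against both controls, report it as an effect of γ2 loss in surviving neurons with reduced inhibition. Show the existing histology alongside it.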